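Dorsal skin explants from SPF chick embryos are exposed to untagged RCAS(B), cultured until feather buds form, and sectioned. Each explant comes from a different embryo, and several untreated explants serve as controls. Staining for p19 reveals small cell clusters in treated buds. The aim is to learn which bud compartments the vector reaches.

Observed Gag equals vector Gag plus endogenous Gag. The second term is often nonzero in SPF embryos, forms clone-like patches and varies among flockmates, so other embryos' explants cannot estimate it. Its frequency in skin is unknown.

Endogenous loci encode subgroup E envelope, so for subgroup B envelope that term vanishes. Therefore, score compartments using anti-B antiserum or an in situ probe against B-specific gp85 regions. Verify that known infected tissue is positive and untreated Gag-positive tissue is negative, and include a secondary-only control for antibody staining.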